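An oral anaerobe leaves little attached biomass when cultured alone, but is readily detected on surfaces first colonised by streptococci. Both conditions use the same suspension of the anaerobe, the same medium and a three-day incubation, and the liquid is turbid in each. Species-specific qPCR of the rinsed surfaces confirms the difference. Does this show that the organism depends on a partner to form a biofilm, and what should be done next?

No. It shows that streptococcal precolonisation increases the anaerobe's retention under these conditions. Adhesion to streptococci is the likeliest explanation, as with P. gingivalis and S. gordonii, but qPCR cannot distinguish a growing biofilm from captured or dead cells. Turbidity in the mixed culture could also be mostly streptococcal.

I would next compare these conditions at about 2, 24 and 72 hours, measuring the anaerobe in both the attached and liquid fractions:

- Repeat the bare surface and live streptococcal layer as references. An early difference points to attachment, while a widening gap suggests growth or better retention.
- Seed bare surfaces with serial dilutions of the suspension, including OD600 0.01. P. gingivalis can fail on bare plastic from a dense inoculum that works on streptococci, though your organism may differ. Good biofilm from fewer cells would rule out strict dependence.
- Coat the surface with saliva. Good biofilm here would show that a partner is unnecessary.
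- Use a killed, washed streptococcal layer. Rescue suggests a scaffold is enough, although killing can damage binding sites.
- Supply filtered, pH-adjusted streptococcal spent medium mixed with fresh medium. Rescue suggests a soluble factor.

Add selective viable counts and species-specific FISH with confocal imaging at the endpoint to establish whether there are living cells and microcolonies. If only live streptococci work, separate the partners with a membrane insert to test whether contact is needed or whether continuous feeding or oxygen removal is enough.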